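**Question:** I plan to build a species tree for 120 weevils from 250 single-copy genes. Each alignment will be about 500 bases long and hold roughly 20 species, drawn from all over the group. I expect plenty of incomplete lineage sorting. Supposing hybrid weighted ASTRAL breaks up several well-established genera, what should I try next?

**Best answer:** Each of your inputs sees very little of the whole. A method that wins on fuller data can lose its lead when most observations are absent, so reconsider the method before doubting the genera.

Twenty species out of 120 means 83% missing. Hybrid weighted ASTRAL beats unweighted ASTRAL-III with 20–60% randomly missing, but can fall behind at 80%. Nobody knows why, and the evidence is narrow, but your broken genera could be avoidable errors.

Run Asteroid and unweighted ASTER alongside ASTRAL-III on the original gene trees, and flag conflicting clades. Asteroid is usually the most accurate of those three, while ASTRAL-III can itself struggle above 90% missing. Confirm from a species-by-gene table that the absences really are scattered, since loci confined to clades favour support-weighted ASTRID, at least at moderate levels of missing data.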